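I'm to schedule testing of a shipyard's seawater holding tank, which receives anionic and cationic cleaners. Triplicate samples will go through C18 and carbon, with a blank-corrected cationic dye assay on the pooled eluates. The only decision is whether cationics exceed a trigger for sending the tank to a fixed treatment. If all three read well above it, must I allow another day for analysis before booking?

Pooling puts my target among substances that could mute it, and muted samples read low against clean standards. Inhibitors in cat faecal DNA hide parasites from PCR in just that fashion.

Anionics from the C18 may well mask cationics here. To measure all the surfactant classes, I'd assay each eluate separately and add afterwards, particularly as cationics also inflate nonionic readings.

But masking could only spoil this decision by dragging a true exceedance below the trigger. It can't lift a reading above it. If the pooled extracts are already well over, the tank is over, and the treatment is the same however far over it is. I'll pool, run the triplicates and, on that result, book the treatment without an extra day.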